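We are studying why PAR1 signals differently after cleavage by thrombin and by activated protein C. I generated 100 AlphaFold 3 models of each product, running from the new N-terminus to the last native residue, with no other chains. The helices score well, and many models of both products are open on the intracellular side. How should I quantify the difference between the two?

Cut both input sequences at the same point just after helix 8, and predict again before interpreting any opening. AlphaFold 3 can tuck the disordered C-terminal tail into the G protein cavity, where it may prop the helices apart. Low pLDDT does not prevent this, and erasing the tail's coordinates leaves the bias behind. Make 100 new models per product and compare their 3.50 to 6.36 Cα distances with the originals. Opening that vanishes implicates the tail. Differences between the two shortened products are your hypotheses for recruitment assays.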